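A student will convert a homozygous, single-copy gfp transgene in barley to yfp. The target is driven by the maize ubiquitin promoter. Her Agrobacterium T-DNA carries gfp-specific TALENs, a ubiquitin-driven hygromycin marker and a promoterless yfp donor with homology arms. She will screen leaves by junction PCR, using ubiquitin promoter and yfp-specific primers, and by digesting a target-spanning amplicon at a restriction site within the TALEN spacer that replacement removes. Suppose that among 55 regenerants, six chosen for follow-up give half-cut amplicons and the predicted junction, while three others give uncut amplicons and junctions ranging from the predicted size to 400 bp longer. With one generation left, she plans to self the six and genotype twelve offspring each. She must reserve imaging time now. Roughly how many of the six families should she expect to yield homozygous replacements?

If each of the six were a true heterozygote throughout, a quarter of its offspring would be homozygous. Twelve offspring would include at least one about 97% of the time, so nearly all six families would deliver. That depends on the assays establishing a heritable replacement.

The digest does not establish one. Small end-joining mutations in the spacer also destroy the site, and in plants they are far more common than homologous replacement. A half-cut amplicon could also come from a mosaic leaf, especially with TALENs that remain active during regeneration.

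The junction PCR would have to settle it, but the ubiquitin promoter also drives the hygromycin marker. The T-DNA therefore carries a likely binding site for the promoter primer as well as the yfp sequence. Rearranged T-DNA copies could bring those together without changing the target, and template switching through shared sequence during PCR could produce exactly the predicted size. Even a real junction could come from a few leaf cells or an event accurate at only one end.

The other three plants are informative here. Precise replacement gives one junction size, so products up to 400 bp longer show that the screen also detects something else, plausibly end-joined donor or rearranged T-DNA. Choosing six plants with the expected size does not exclude the same processes in them. Six heritable replacements among 55 regenerants would also be about 11%, exceptionally high for barley without selection for the replacement. Hygromycin selects only for the T-DNA.

She should plan on zero or one family, with zero the likelier result. That is an inference, with good confidence that the yield will be well below six but less in the exact count. She should reserve only a small, cancellable imaging slot, and now amplify and sequence the whole target in the six parents, using primers outside both arms and absent from the T-DNA.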